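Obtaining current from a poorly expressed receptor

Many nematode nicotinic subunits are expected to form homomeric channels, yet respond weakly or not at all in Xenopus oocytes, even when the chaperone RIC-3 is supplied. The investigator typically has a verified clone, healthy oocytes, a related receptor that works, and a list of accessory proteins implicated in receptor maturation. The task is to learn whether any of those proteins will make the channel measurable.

Give each candidate its own group of oocytes. Injecting the whole list is tempting, but the effects of accessory proteins do not sum. Proteins that help separately may yield almost nothing together, perhaps by disturbing assembly or competing for translation. A negative mixture therefore cannot eliminate its ingredients.

Use receptor plus RIC-3 as the reference and the working relative as a positive control. Supplement the reference with NRA-2 in one group, NRA-4 in another and EMC-6 in a third, using 12.5 ng of each cRNA in 50 nL. Challenge 12 to 15 oocytes per group with 100 µM acetylcholine on matching days, through at least day three. A rescue may amount to only tens of nanoamperes.

Because this behavior is documented for very few receptors, confirm the best group in a fresh batch. Then introduce other proteins one by one, balancing total RNA with an unrelated transcript, and accept a combination only when it outperforms the best single supplement. Move to pairs if no single protein works.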